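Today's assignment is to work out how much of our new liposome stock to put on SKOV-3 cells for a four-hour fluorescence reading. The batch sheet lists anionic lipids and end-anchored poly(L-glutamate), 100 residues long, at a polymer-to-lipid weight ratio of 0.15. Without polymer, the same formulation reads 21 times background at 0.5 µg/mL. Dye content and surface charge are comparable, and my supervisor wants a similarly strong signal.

The natural first move is to keep 0.5 µg/mL, reasoning that a targeting polymer either helps or does nothing. But my uncoated liposomes already stick to cells, so I have binding to lose. Packed this densely on end, poly(L-glutamate) may remove about nine tenths of it, whatever the charge suggests. That would leave 1 + 0.1 × 20, or three times background.

I will pencil in 5 µg/mL and reserve extra stock to test 0.5, 1.5, 5 and 10 against uncoated particles at 0.5. For each, I will subtract autofluorescence and divide by brightness and dose. The coated-to-uncoated ratio, where the response is linear, gives r. My working dose should lie near 0.5/r, as long as cells stay healthy and washes stay clean.

More lipid may not rescue the signal. My fallback is the same polymer adsorbed onto a poly(L-arginine) layer, which can exceed bare association about tenfold. Neither tenfold estimate is established beyond one ovarian line, and tethered hyaluronan can boost uptake in CD44-rich liver cancer cells, so I will repeat this check whenever the polymer, attachment or cells change.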